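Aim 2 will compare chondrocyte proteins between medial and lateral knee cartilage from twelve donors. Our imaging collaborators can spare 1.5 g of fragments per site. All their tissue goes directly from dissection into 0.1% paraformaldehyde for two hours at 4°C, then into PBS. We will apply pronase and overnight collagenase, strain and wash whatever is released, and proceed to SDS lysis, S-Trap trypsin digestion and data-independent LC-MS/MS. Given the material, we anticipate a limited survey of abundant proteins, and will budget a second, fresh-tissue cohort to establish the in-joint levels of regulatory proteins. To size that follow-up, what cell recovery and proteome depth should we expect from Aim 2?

The natural assumption is that fixed cartilage will digest poorly and yield a shallow, crosslinked proteome, leaving fresh tissue as the faithful reference. But this is one fortieth of the usual 4% formaldehyde, applied briefly in the cold. I would expect sparse crosslinking, so pronase and collagenase should still dissolve the matrix. The cells need only remain intact to be collected. Lightly fixed cells could be damaged during overnight proteolysis, which is my main uncertainty, but wholesale loss seems less likely than useful recovery.

Would the chemistry limit identification? SDS extraction with S-Trap copes with much more heavily fixed material, and most peptides here should be unmodified. Washing the released cells also removes much of the collagen and aggrecan that normally mask cellular proteins. Adult cartilage typically yields a few million cells per gram at best, but even a few hundred thousand would supply ample protein for DIA.

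That makes me question the follow-up. Living chondrocytes stripped of their matrix and held overnight in warm enzymes respond by changing transcription and protein turnover, particularly among short-lived regulators. Immediate light fixation may suppress much of that response. The fixed samples could therefore be closer to the joint than cells isolated fresh, although I cannot assume complete arrest at this dose.

As planning estimates, I would expect recovery approaching that of fresh tissue, roughly one to four million cells per 1.5 g, with fewer from eroded sites, and about 4,000 to 7,000 protein groups on a modern instrument, including many signaling proteins and transcription factors. I am moderately confident of that scale. I would check yield and depth on the first donor before processing the rest, and I would not budget a full fresh cohort as the in-joint reference. Aim 2 may well deliver the regulatory comparison itself.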